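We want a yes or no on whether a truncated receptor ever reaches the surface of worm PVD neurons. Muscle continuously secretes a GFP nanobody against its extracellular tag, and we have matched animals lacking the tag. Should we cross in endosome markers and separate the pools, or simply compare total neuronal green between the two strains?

A lasting label that can move may turn up in misleading places. A tracer injected into the cerebellum can mark a neighbouring region's connections, probably after seeping along a fibre tract. Your nanobody can move too, entering with receptor and probably glowing on inside. That would explain why blocking endocytosis can dim such reporters, and it makes brightness a poor guide to present surface abundance.

To mislead you, though, it needs a question about where receptor is now. Yours is whether it ever got out. Nanobody from muscle meets the tag at the surface, so receptor labelled there and later swallowed is equally good evidence. Compare total green, and take a clear excess over untagged animals as a yes.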